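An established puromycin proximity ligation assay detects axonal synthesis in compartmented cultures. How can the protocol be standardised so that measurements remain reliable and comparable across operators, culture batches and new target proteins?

Fix the few steps that drive most of the variation, and express every result relative to a reference condition run alongside it. Raw puncta counts rarely transfer between batches.

1. Standardise the cultures. Specify plating density, age, time since feeding and compartment volumes, with acceptance criteria for axon health and fluidic isolation.
2. Lock the pulse. Keep your validated conditions, typically about 2 µM puromycin for 5 to 10 minutes, using single-use aliquots and prewarmed medium. Label only the axonal compartment, kept at the lower fluid level, because labelling cell bodies can add axonal signal even in a short pulse. Stagger chambers so that labelling, washing and fixation times match.
3. Control the PLA reaction. Fix reagent volumes and incubation times, usually 30 minutes for ligation and 100 minutes for amplification at 37 °C with Duolink fluorescence reagents. Use a prewarmed humid box, and compare new antibody and kit lots with the old before switching.
4. Include controls in every batch. Run no puromycin, anisomycin pretreatment (40 µM for 30 minutes, maintained during the pulse) and a dependable reference target such as β-actin. Set pass criteria from previous good runs, for example at least 70% suppression by anisomycin, and require virtually no signal in cell bodies.
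5. Automate the measurement. Select fields in the axon marker channel, keep acquisition settings constant and analyse blind with one script. Report puncta per 100 µm of axon at a defined distance from the grooves, or per axonal area where bundles form.
6. Replicate by culture. Use at least three independent preparations, balance conditions across operators and include batch in the analysis.
7. Validate each new target. Titrate its antibody until puncta are well separated, run single-antibody controls and confirm signal loss after knockdown. Measure crossover into axons by labelling only the somatic side of sister chambers, with that side's fluid level lower, since it may differ between proteins. Prefer N-terminal epitopes, which appear on more nascent chains. Compare fold changes between targets, since antibody efficiency and protein length affect absolute counts.

Before adopting the protocol, have two operators process sister chambers and then analyse each other's images, which separates bench variation from analysis variation. Keep those images as a benchmark for training and later software changes.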